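A hasty reader would call someone who often picks the lower-valued of two options an explorer. Yet just after a learning task swaps its rewards, that option is usually the old favourite. A person who merely clings to habit earns a high exploration score.

Similarly, a mouse that learns weakly to blink before an air puff can appear to have bad timing. A lenient detector accepts small, random eyelid movements, and these make up more of a weak learner's record, scattering its response times. In both cases, a second trait feeds the score and is mistaken for the first. Consider now a case from cell biology.

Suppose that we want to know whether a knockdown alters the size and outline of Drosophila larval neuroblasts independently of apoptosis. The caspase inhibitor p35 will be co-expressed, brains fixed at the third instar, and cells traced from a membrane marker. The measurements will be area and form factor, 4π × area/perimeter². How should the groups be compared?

Irregularity of outline is our score, and cell size could feed it as habit feeds exploration or random movement feeds mistiming. If p35 enlarged neuroblasts, and large ones were less smooth, a fully rescued defect would seem to persist. We would wrongly dismiss apoptosis. Unlike stray eyelid movements, however, large cells may be part of the real phenotype, so they cannot simply be discarded.

There is a specific reason to check. Another inhibitor, DIAP1, can by itself enlarge fly intestinal stem cells, among which larger cells are more convoluted in every genotype. Whether p35 does this to neuroblasts must be measured. Prepare age-matched controls, p35 alone, knockdown alone and both together. Judge persistent enlargement against p35 alone, and plot form factor against area for each group. If they are related, compare cells of similar area, with brains as replicates: the combination against p35 alone for persistence, and against knockdown alone for rescue. Report the all-cell comparison as well.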